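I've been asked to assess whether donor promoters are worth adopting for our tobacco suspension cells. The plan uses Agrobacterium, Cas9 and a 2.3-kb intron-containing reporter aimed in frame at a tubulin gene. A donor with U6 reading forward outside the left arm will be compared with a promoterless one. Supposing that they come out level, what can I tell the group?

I would be ruling on a whole strategy from a single layout. When a part can be installed in several ways, one failure rules out only that installation. Reporting "U6 doesn't help" could therefore commit us to basic donors, and perhaps to recovering no stable lines.

In Nicotiana benthamiana leaves, placement can separate no gain on the left from roughly fourfold on the right, reading backward, even with a 2-kb insert. That is one locus, with no proven mechanism, so our cells need their own check. I'll add a donor with U6 reversed outside the right arm, keep nuclease and guides identical, and normalise both versions to the promoterless donor in three independent experiments. Until then, all I could report is no gain from the left-end forward design.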